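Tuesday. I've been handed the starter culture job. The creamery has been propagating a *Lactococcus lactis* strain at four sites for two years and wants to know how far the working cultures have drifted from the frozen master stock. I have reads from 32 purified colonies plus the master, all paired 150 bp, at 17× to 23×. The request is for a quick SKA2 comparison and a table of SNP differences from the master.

Data like these come from pooling many libraries cheaply, so reads land unevenly and some positions get very few. Only 120 of the 150 positions in a read can start a 31-mer, which turns my 17× into under 14× before quality filtering. Plenty of real k-mers will miss the default minimum count of 5. I could lose most mutations and wrongly tell the creamery that little has changed. Worse, a site dropped from the master disappears from every comparison.

So I'll start with `ska cov` at k=31 on the master and the thinnest libraries, look over the fits, and take the histogram's low point as `--min-count` for `ska build`. I'm expecting 3. Then I'll see whether `ska nk` gives about 2.5 million split k-mers each, since fewer suggests dropout and more suggests errors or contamination.

I don't know the exact loss for this species, so I'll compare distances and missing sites across thresholds, and request deeper sequencing if the verdict shifts. My table should state depth, threshold and a likely remaining undercount near 10%.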